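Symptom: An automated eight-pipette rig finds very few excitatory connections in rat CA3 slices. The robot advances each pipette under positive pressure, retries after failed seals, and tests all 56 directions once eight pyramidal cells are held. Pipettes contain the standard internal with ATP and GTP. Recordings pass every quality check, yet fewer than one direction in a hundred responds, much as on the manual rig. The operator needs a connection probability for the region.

Possible cause: Each approach sprays internal solution into the tissue, where ATP and GTP may silence synapses before testing starts. Connectivity of about 4–5% can then appear to be 1% or less. Quality checks cannot reveal this, nor can intact disynaptic inhibition. The manual rig may agree simply because it uses the same solution.

Check: Load all eight pipettes with ATP/GTP-free internal for some slices and standard internal for others, interleaving the two. Never mix solutions within a slice. Keep age, temperature, subregion and soma spacing matched, and collect about 500 directions per solution. Compute connections per tested direction, then the ratio between solutions, with intervals clustered by animal. A clearly higher yield without nucleotides points to masking.

Precautions: Lower the approach pressure, cap retries and watch for rundown. Before blaming the slicer, fill and trace cells, since frequent contacts between silent pairs argue against severed axons.

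Reporting: Evidence for this effect is limited and its mechanism is unconfirmed, so apply no fixed correction. Without the check, label the figure a detection rate and name the solution.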